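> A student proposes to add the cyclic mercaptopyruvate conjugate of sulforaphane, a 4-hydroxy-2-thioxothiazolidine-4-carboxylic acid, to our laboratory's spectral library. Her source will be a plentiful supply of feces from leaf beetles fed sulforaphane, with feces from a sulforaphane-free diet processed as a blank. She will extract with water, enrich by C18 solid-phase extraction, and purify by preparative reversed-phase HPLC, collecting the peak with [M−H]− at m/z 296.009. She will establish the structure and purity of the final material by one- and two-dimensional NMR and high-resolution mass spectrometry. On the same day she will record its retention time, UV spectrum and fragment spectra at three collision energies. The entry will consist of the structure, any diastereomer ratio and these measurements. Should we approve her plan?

What matters for a library entry is that the spectra belong to the structure written beside them. Sulforaphane plus mercaptopyruvate gives C9H15NO4S3, whose deprotonated ion comes to 296.009, so she is collecting the right mass. Feces could contain an isomer or a coeluting dietary compound, but she is not identifying anything by mass alone. The blank tests dependence on sulforaphane, and NMR tests connectivity and purity. With plentiful starting material, a poor yield should only mean more extraction.

Could the compound change during isolation? From general chemistry, I know that thiol additions to isothiocyanates can reverse, and a 4-hydroxythiazolidine could lose water when acidic fractions are concentrated. That would be serious if she assigned the structure first and then trusted it through purification. However, she characterises the final material. Dehydration would remove eighteen mass units and replace the ring methylene with an alkene CH, while released sulforaphane would give its own signals. Recording the library data on the same day leaves little opportunity for unnoticed decay.

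Stereochemistry is the subtler possibility. The ring carbon bearing the hydroxyl and the sulfoxide sulfur are both stereocentres, and reversible ring opening could scramble the former. A separated diastereomer might therefore drift back to a mixture. But she is not claiming a single stereoisomer, and she will report any ratio she observes. Any substantial open-chain population should also show in the NMR spectra. If the ring opens in the eluent or the ion source, it should do so for future samples run the same way, so the reference remains useful.

I also wonder whether the beetle makes this compound, or whether it forms in the feces or the extract. Her blank cannot distinguish those origins. Yet the entry makes no claim about metabolism, and a molecule has the same spectra wherever it formed.

None of these objections survives the plan and its modest purpose. I am confident that we should approve it as written.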